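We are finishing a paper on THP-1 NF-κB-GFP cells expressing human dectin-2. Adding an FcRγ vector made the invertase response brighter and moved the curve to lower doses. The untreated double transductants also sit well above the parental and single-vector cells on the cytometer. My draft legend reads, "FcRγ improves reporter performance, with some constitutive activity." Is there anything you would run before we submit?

I would test both claims. Your untreated cells display high-mannose glycans, which sensitized dectin-2 is probably detecting. Grow them with mannose or nonbinding galactose, each at 25 mM, alongside an unsupplemented flask. Allow two days for GFP turnover, mock-stimulate for 16 hours, and acquire. If only mannose lowers the baseline, and it spares dectin-1 signaling, write "likely self-recognition," since competition cannot locate the glycans.

Before writing "improves," calculate channel capacity, the dose–GFP mutual information maximized over dose probabilities. A brighter line with a lower EC50 can still convey less about dose.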